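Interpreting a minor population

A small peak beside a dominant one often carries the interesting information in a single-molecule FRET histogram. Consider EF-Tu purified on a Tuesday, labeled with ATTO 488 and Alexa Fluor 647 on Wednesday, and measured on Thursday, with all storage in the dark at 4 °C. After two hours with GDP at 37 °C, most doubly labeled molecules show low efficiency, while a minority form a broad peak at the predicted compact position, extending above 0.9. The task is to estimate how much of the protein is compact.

The history of a sample determines how such a peak is read. In labeled EF-Tu that has been frozen and thawed, a spurious population can appear at efficiencies of 0.9–1 and inflate the compact count. This preparation was stored only at 4 °C, so freezing cannot have contributed, and the ordinary analysis applies. Fit two peaks and calculate the compact fraction as the high-efficiency area divided by the total area. Retain the upper tail, which includes real compact molecules, and confirm the estimate in at least three measurements from two purifications.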